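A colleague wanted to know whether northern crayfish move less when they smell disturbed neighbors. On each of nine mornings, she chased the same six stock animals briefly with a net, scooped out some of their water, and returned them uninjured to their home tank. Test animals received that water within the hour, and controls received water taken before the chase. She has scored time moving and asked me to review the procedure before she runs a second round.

Keep collecting the water fresh each morning. Daily preparation becomes a problem when it means killing a new donor for injury cue, which consumes animals and ties each date to a different individual. Freezing one pool of wound rinse can solve that, although results vary among labs and batches need checking against water. Here, the same six living animals supply every session, so no donors are lost and their identity never changes. Nor does the durability of wound rinse tell us whether disturbance odor keeps. The second round should proceed unchanged.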